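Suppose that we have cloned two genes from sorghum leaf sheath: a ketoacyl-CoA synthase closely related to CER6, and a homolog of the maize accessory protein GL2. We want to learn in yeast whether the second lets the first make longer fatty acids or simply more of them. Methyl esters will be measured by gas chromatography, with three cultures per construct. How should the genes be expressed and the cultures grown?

One of the two possible answers, "simply more", rests on a product failing to appear in a borrowed host. The longest product of an introduced enzyme reflects the cell and its culture conditions as well as the enzyme, so a limit belonging to the assay can be mistaken for a limit of the protein.

Here that mistake would shorten the apparent range of the sorghum pair, and an extension factor would be classed as a mere booster. Maize gives grounds for concern. Its pairs roughly double their very long chain fatty acids after 48 hours of GAL1 expression on galactose, yet stop at 28:0. Given the constitutive GPD promoter, glucose and 72 hours, they make 30:0. The reason is unknown, and galactose works for Arabidopsis pairs, so for sorghum this is only a suspicion.

Because the expression regime can decide which answer we get, start with the one that suits maize, adopting promoter, sugar and time together. Put both genes behind GPD on high-copy plasmids in a wild-type diploid. Grow in selective glucose medium at 30°C for 72 hours, beside empty-vector and both single-gene controls. Score amount and length separately, counting as extension only a longer product absent from every control. Repeat in a second diploid, and if nothing longer appears, try galactose induction too before reporting a ceiling.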